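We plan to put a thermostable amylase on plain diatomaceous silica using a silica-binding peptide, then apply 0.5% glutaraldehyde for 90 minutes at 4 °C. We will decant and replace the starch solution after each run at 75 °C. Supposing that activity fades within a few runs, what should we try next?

Look first at the repeated decanting over a lightly fixed layer. When liquid can pry a coating loose, disappearance imitates decay. Molybdenum disulfide coatings on filters can peel off in water, probably from poor contact with their support, and the fading may be blamed on oxidation.

Your amylase might likewise be leaving intact. Blaming chemical damage and reducing the crosslinker would then make matters worse.

On zeolite, short, cold treatments can need about 10% glutaraldehyde, and 0.5% leaves roughly half the enzyme removable. Your support may behave similarly, so test 0.5%, 3% and 10%. Elute each with 1 M betaine, pH 6, beside an uncrosslinked control, and assay liquid and solid. Lower total activity suggests damage or restricted diffusion, whereas active eluate calls for more crosslinking. Keep the lowest concentration that retains working enzyme.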